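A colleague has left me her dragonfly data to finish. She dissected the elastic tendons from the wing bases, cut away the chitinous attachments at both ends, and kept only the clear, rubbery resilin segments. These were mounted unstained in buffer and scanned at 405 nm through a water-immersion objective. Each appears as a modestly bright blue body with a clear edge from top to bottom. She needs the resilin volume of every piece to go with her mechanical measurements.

The obvious first move is to threshold the blue signal and count voxels, so I should ask whether anything else in these stacks could be blue. In an adult froghopper's pleural arch, the answer would be chitinous cuticle. It lies against the resilin and fluoresces under the same laser, which is why that job calls for Acridine Orange. Here the chitinous attachments were cut off before imaging. The only boundary I need to find is between resilin and buffer, and autofluorescence will do for that.

The 405 nm line is far from resilin's excitation optimum, which probably explains the modest brightness, but the edges are visible at every depth. I'll work with her stacks as they are.

I'll apply one thresholding rule to all the pieces, inspect the outlines in side view, and leave any unfilled central space out of the masks. Each volume will be the voxel count times pixel area times slice spacing. Water immersion into buffer needs no appreciable depth correction. I'll send her the values along with the range I get from nudging the threshold.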